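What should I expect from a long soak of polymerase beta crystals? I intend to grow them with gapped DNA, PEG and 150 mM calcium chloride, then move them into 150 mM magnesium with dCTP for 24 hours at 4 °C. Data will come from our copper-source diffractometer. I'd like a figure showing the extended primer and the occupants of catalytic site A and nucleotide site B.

You are loading the sites with one species and relying on time to substitute another. Such substitutions can be uneven, finishing at one position while barely advancing at the next. A reaction can also get a long way with only a minority of sites activated at any moment, because its product keeps accumulating.

You might therefore see an extended primer and convincing magnesium at B while calcium still occupies much of A. A figure labelled with two magnesium ions would look reasonable and yet misidentify the catalytic site's main occupant.

The related polymerase lambda can behave this way, with something like 70-80% calcium left at A after a comparable soak. Since the cause is unknown, I can't predict that number for beta, which may exchange fully. Just don't take B or the product as proof that it has.

Make your first model of A a mixture, with calcium at 0.7 and magnesium at 0.3. Refine from several starting points, allowing a total of at most one and keeping B-factors near the ligand values. Under loose restraints, magnesium should give about 2.1 Å, calcium 2.3-2.5 Å, and a mixture something between. Your copper source is useful here, so collect highly redundant data and keep Friedel mates separate. Retained calcium should give an anomalous peak at A. If there is none, make sure that sulfur or phosphorus peaks are visible before you drop calcium from the model.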